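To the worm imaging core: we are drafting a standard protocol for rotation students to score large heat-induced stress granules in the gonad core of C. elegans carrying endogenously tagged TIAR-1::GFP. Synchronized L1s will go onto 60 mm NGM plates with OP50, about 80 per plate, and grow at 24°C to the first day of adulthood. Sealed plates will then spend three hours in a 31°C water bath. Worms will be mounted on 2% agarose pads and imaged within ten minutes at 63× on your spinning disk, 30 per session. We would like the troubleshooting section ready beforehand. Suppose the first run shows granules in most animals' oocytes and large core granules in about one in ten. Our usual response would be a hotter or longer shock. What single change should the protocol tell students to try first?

Granules in most animals' oocytes would suggest that the reporter works and that the optics can resolve condensates. Large core granules in one animal in ten would show that the desired response is attainable, with most animals apparently falling short of its threshold. The question is whether more heat is the best way across it.

Slow warming is an unlikely explanation, because a sealed 60 mm plate in water should equilibrate in a small fraction of three hours. Granules can dissolve during recovery, but imaging within ten minutes limits that. Starvation is unlikely with 80 worms on a normal lawn, and synchronization limits age differences. Mounting can itself provoke granules, however, so the oocyte signal alone does not prove that the shock was adequate.

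That leaves the starting condition. A 31°C treatment is a mild shock even for worms raised at the customary 20°C, for which it is an 11 degree step. These animals would have spent their whole larval life at 24°C and would experience a step of only 7 degrees. Rearing temperature changes heat tolerance in C. elegans, and 24°C is near the upper end of the range for normal fertility. Warm growth may therefore have acclimated the germline or otherwise altered its response, leaving the core less likely to form large granules. This is an inference, since the proposed result would not establish the cause.

A hotter shock might overcome such tolerance, but it risks gonad damage and aggregation that new students could mistake for the intended granules. A longer one adds to an already lengthy exposure and allows further adaptation. Cooler rearing enlarges the step without raising the peak temperature, at the cost of roughly an extra day or less of growth.

Confidence is moderate that this will raise the frequency, and higher that it is the most sensible first trial. The protocol should tell students to grow the worms at 20°C to the same first-day adult stage, judged by morphology, and keep the shock at 31°C for three hours. An unshocked plate from that batch, mounted and imaged identically, should accompany the trial.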